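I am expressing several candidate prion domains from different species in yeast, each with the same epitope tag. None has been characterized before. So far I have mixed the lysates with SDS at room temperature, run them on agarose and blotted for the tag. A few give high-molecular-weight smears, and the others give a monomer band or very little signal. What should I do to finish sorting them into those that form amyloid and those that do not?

Rerun every candidate, including the apparent negatives, both unheated and boiled. Count a polymer smear in either lane as evidence of amyloid.

Familiar yeast prions smear in unheated SDS and collapse to monomer on boiling, but demanding that pattern loses the toughest amyloids. Some partly survive boiling, and some cannot enter the gel until boiled, possibly because heat breaks up oversized assemblies.

1. Clear the lysates gently, at about 1,600 g for 10 minutes, to keep large aggregates.
2. Add Tris-acetate-EDTA sample buffer with glycerol, giving final concentrations of 1% SDS and 50 mM DTT.
3. Split each sample. Keep half at room temperature and half in boiling water for about 7 minutes.
4. Run the halves side by side on 1.8% agarose with 0.1% SDS, with soluble and heat-sensitive amyloid controls. Include the wells in the transfer.
5. Confirm that the amyloid control collapsed, which shows that heating was adequate.

Now read each pair. A smear that collapses indicates conventional amyloid. One that persists, or appears only after boiling, indicates heat-resistant amyloid, even if the unheated lane is empty. Monomer alone in both lanes means none was detected, although liquid condensates also look like this. If nothing migrates in either lane, check expression, clearing losses and transfer before scoring.

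Detergent resistance does not prove structure, so look in cells for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Use both tests, since gel-like condensates can withstand hexanediol. Report negatives only for your strain and expression conditions, because some domains need a resident prion to nucleate.

The evidence for these unusual heat responses is qualitative and limited to one ortholog, so their frequency is unknown. Your paired lanes will show whether your candidates share them.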